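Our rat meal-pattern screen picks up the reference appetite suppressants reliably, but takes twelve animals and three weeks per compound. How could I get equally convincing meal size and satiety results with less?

I'd use a crossover in a standing cohort of about eight rats, so you acclimatise only once and each is its own control.

1. Reanalyse your reference runs using random subsets of six, eight and ten rats and shorter recordings, checking that effects half as large remain detectable.
2. Give vehicle and two doses in balanced order at dark onset, 72 hours apart, which takes about nine days. Compounds can share vehicle sessions within a block.
3. Fix the meal definition and analysis window beforehand, with meal size as the primary endpoint and the following interval as secondary.
4. Regress every interval on estimated gut fullness (the meal plus leftovers, emptying at a rate proportional to the square root of fullness) in a mixed model. Dividing by meal size ignores those leftovers. Gains may be small in darkness, so test this on your reference runs.
5. Confirm that intake and weight recover between doses, and repeat a reference periodically to catch drift.

Keep parallel groups for long-acting compounds, and reserve the full protocol and a taste aversion test for hits.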